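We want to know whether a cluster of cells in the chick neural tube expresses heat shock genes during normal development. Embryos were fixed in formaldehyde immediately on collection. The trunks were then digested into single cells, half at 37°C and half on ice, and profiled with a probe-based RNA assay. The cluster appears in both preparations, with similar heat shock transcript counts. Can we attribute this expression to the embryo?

Agreement between warm and cold digests is usually read as native expression, which fails when living cells respond to both treatments. To see why, ignore decay and cell loss and write:

Warm count = original RNA + RNA made during warm digestion.

Cold count = original RNA + RNA made during cold digestion.

Equal counts imply equal additions, which need not be zero, since transcription continues on ice.

These embryos, however, were fixed first. Fixed cells cannot transcribe, so both additions are zero. Go ahead and report the expression as present at collection.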